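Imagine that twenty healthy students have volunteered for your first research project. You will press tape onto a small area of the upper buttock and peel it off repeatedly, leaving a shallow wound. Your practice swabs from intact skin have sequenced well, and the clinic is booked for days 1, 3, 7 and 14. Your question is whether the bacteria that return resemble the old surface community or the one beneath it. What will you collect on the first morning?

Most of you would swab the new wound to represent the deep community. Unfortunately, that community has just left on the tape. By about 15 strips, bacterial DNA is undetectable here. You would be measuring distance from contaminants, and recovery would look misleadingly poor.

Remember two numbers: ten for the deep baseline, fifteen for the wound. Laboratories do not all find the same thing, so test yours by qPCR at 0, 5, 10 and 15 strips, and use the deepest level dependably above blanks as your reference.

Now picture the layout. One buttock carries three separate baseline patches, stripped zero, five and ten times. You swab each once, immediately, and check it against air-exposed swabs. The opposite buttock carries four wounds of fifteen strips, one per visit, each left unswabbed until its day. Why so many patches? Swabbing itself may remove bacteria and mix layers.

Then plot weighted UniFrac distances to each student's own surface and deep baselines. You need both, because the resemblance tends to shift from surface to deep over the fortnight.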